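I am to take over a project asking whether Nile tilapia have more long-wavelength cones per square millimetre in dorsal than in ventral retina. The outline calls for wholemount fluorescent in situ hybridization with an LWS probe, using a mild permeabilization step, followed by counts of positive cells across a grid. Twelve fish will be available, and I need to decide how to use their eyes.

Above all, I must leave one eye unhybridized in the first few fish, as a benchmark for its hybridized fellow. Opsin labelling generally undercounts cones in wholemounts of the anemonefish Amphiprion akindynos. Whether that carries over to tilapia or a mild protocol is an open question, and weak labelling on one side could invent my gradient.

I'll include probes that together fill the double cones, then tally those cones by fluorescence and brightfield in the same dorsal and ventral fields, faint ones included. After allowing for shrinkage, I'll set both tallies against the benchmark eye.

A brightfield shortage would point to lost cells, making the benchmark my source of densities. A shortage confined to fluorescence would send me back to improve detection. If a gap survives and LWS occupies only some double cones, I'll try morphological density times the LWS-positive fraction from a matching, well-labelled field, though I can't vouch for its accuracy.

I'll run these pairs first, and commit the remaining fish to direct label counts only if the tallies match.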